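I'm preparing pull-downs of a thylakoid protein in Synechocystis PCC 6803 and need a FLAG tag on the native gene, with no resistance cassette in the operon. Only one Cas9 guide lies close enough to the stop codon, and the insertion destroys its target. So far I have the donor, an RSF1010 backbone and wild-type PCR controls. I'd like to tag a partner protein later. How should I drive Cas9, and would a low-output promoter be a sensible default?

A low-output promoter such as PconII can give healthy transformants that hardly edit, because induced Cas9 has about twenty chromosome copies to deal with. Get your low background from a tight switch and keep transcription strong. Riboswitch C will not do, as it is both feeble and leaky.

Start with Ptrc, its 5′ UTR and constant region, riboswitch B and untagged Cas9. No LacI or IPTG is required. Use donor arms near 350 bp, and add PnrsB driving LVA-tagged MazF.

Recover transformants without theophylline, then spread dilutions with and without 0.25 mM. Run a plasmid lacking Cas9 expression in parallel. Since your guide cannot move, adjust expression if necessary. If transformants are scarce, try LVA-tagged Cas9. If induction barely kills and the plasmid is intact, try riboswitch E* with Ptrc weakened by the BBa_J23104 −10 box. Few loci support these adjustments, so repeat the plating check.

At 10–14 days, screen green colonies for loss of the untagged allele. Cure on nickel, expecting roughly half to lose the plasmid, before tagging the partner.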